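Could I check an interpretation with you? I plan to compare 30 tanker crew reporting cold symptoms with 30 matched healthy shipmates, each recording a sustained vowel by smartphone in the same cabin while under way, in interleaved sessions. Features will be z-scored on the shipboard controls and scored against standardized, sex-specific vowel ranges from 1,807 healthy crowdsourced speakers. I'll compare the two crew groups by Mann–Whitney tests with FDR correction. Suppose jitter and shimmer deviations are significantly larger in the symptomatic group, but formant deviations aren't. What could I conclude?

You could conclude that cold symptoms in this crew are associated with less regular voicing, with no detectable difference in formants. That would fit mildly inflamed vocal folds, although it wouldn't prove that resonance is unchanged.

I do wonder about engine noise, since it can inflate jitter and shimmer relative to cleaner reference recordings. But to create this difference it would have to fall unevenly on the groups, and you're interleaving them in the same cabin. Both also get the same scaling and reference ranges, and your test compares crew with crew. Shared noise would mostly blur a difference, so I'd be comfortable reporting greater jitter and shimmer deviations in the symptomatic group.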